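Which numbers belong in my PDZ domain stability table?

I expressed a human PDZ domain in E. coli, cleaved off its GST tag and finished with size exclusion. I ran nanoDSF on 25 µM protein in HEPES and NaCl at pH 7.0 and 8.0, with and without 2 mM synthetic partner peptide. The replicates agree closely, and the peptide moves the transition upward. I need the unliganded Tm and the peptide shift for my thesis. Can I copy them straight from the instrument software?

For now, those values can only be labeled "as purified". Although your domain is not a metalloprotein, its surface histidines, carboxylates and terminal amine can pick up zinc or other metals from reagents and equipment. Metal can stay bound through size exclusion and raise Tm. Your replicates would still agree, because they share one stock.

Compare your material with a Chelex-treated set as follows.

1. Divide the protein and leave half untreated. Reserve untreated buffer and peptide too.
2. Wash the Chelex and equilibrate it in assay buffer until the pH stops drifting, since fresh resin is alkaline.
3. Gently mix protein, buffer and peptide stock separately with about 50 mg of resin per mL for an hour. Do not skip the peptide, which could put metal straight back. At 2 mM, a 0.1 mol% impurity delivers 2 µM.
4. Remove the resin, transfer everything to metal-free plastic, and measure pH and protein concentration again.
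5. Melt treated and untreated protein, each with and without the corresponding peptide, in triplicate at the same concentration and ramp rate. Do this at both pH values, because histidine binds metal better as it loses its proton.
6. Calculate the treatment effect as Tm(untreated) − Tm(treated), and the peptide shift as Tm(treated, with peptide) − Tm(treated, alone).

A treatment effect well beyond replicate scatter points to metal. Check that about 1 mM EDTA gives a similar Tm and that a second resin treatment causes no further drop. Then add back about one equivalent of the suspected metal. A rise in Tm argues against protein damage, and ICP-MS can identify the element.

Put the treated baseline and shift in your table, and describe the treatment. There is little evidence on how common or large this error is, so let your own comparison decide. If neither resin nor EDTA moves Tm, exchangeable metal is unlikely to matter.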